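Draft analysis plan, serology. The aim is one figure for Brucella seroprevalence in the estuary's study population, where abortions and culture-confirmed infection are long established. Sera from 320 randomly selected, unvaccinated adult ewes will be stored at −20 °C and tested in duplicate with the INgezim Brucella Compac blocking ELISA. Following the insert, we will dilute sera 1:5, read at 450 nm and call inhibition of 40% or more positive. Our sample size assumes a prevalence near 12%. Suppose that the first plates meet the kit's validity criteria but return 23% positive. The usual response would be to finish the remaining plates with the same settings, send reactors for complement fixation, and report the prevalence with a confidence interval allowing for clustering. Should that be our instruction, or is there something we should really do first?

A result of 23% against an expected 12% matters only if the assay is calling the wrong animals positive, so I would look first at the dilution. More concentrated serum picks up weak antibody but also blocks the conjugate nonspecifically, while more dilute serum gives cleaner negatives and loses weak reactors. The cutoff trades the same two errors. In a species the kit was not designed for, 1:5 and 40% could sit well on the false positive side. But these are sheep, an intended species, tested as the insert directs on valid plates. Nothing suggests that the balance has shifted, and retuning it towards 12% would build your guess into the result.

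Could the antibody be real but misleading? Rev.1 vaccination would do that, but the ewes are unvaccinated, and they are too old for maternal antibody. Cross-reaction with organisms such as Yersinia enterocolitica O:9 is possible, but it matters most where brucellosis is rare. With abortions and culture-confirmed infection long established, 23% is entirely credible. Ordinary storage at −20 °C preserves antibody well and gives no reason to expect extra reactors.

That leaves the discrepancy itself. The 12% was a planning assumption, and the first plates may represent only a few flocks, so the figure could move as the rest are tested. If it stays at 23%, the 95% margin for 320 animals is about 4.6 percentage points instead of 3.6, before allowing for clustering. That is slightly wider in absolute terms but tighter relative to the estimate, so the survey still does its job. Pausing for complement fixation would gain little, since that test can miss animals the ELISA correctly detects, and a few disagreements would not justify new settings.

I am confident that the usual instruction is right and that nothing needs doing first. Finish the plates with the same settings, send reactors for complement fixation, and report the ELISA seroprevalence with a confidence interval allowing for clustering.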